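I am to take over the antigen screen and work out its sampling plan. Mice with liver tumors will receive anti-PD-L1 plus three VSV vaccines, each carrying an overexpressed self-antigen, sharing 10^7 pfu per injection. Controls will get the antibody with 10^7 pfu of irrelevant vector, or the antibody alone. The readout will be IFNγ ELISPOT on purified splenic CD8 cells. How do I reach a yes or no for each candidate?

Everyone will ask whether viral inflammation could produce spots regardless of antigen, but the dose-matched vector group covers that.

What bothers me more is that one animal will hold processes running at different speeds, and the best-known harvest date belongs to the fastest. If I stop the clock when the front-runner finishes, everything still under way gets a zero.

Protein refolding has this trap. A helper protein that keeps rebinding an enzyme's subunits postpones their assembly, so the first minutes of an activity assay suggest that sound protein never folded.

Here the front-runner is the antiviral response, peaking around days 7–10. The self-antigen responses may barely have begun by then, perhaps because their precursors are rare, and each gets only a third of the dose. My errors would be false negatives, and I might throw out the only antigen that works.

The fact to plan around is that these responses can expand from day 10 to day 30, when I would otherwise assume they were contracting. At roughly 3 × 10^6 pfu, an immunogenic antigen can match the control early and exceed it late.

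So I will decide at about 30 days after the last dose, without assuming that this is the peak. A day 10 cohort will serve only to show the trend. Both dates get both control groups. I will assign mice in advance and record deaths, since survivors can inflate late averages. Exceeding the same day's vector control earns a yes. A no must wait for a late retest of that vector alone at 10^7 pfu.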